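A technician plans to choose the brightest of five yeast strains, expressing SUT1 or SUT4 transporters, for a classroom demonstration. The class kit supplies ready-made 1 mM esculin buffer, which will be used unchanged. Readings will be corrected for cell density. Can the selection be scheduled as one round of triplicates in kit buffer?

Unequal growth might seem the danger, but the density correction covers it. More notably, one dose is judging unlike targets, which can make the less sensitive appear incapable. Some neurons likewise ignore stripes of a guidance protein until its concentration rises about fivefold.

Functional SUT4 can indeed stay at background in 1 mM esculin, probably because little binds. Laboratories differ, so any claim of inactivity would need checking at 8 mM and pH 5, with sucrose competition.

Here, though, the question is which strain glows in the kit. One that needs more esculin would be dark in class too, and is rightly passed over. Schedule the single round at 1 mM with empty vector, incubate for the time the class will use, wash twice, and choose the strain furthest above background.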